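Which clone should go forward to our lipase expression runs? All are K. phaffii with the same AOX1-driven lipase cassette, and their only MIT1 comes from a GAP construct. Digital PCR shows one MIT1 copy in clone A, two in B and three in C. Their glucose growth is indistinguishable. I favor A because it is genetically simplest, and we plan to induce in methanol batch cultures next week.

Make B your provisional choice, and test all three against a native-promoter MIT1 complement before committing. Clone A will probably grow slowly on methanol and transcribe less from the AOX1 promoter that drives your lipase. Cells normally boost Mit1 sharply during induction, and a single GAP copy does not meet that demand. Glucose cultures conceal the shortage.

Shift the four strains together, sampling beforehand and hourly until hour four for MIT1, AOX1, DAS and FLD1 transcripts. Use ACT1 for normalization and the complement on glucose as the sole calibrator. Judge each clone against the induced complement, giving little weight to a lead at one hour.

Continue for several days, recording density and formaldehyde. For the latter, combine equal volumes of supernatant and Nash reagent, hold at 30°C for 30 minutes, and read at 410 nm, diluting samples to fit 0.04–0.2 mM standards.

Advance the lowest-copy clone that grows and clears formaldehyde like the complement. Support for two copies is limited, so confirm it and measure lipase activity directly. If you intend to tune expression through methanol concentration, use native-promoter MIT1, since extra GAP copies do not restore that response.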